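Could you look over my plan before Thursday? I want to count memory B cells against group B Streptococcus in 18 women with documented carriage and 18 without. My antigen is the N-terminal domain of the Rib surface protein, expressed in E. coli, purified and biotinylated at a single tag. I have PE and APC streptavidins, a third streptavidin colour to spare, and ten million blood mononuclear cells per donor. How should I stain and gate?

The usual approach combines two antigen colours, a streptavidin decoy and a dump channel, and its weakness is that B cells binding the antigen through another receptor pass all three. That matters for group B Streptococcus capsules, whose sialic acid can engage Siglecs. Those probes call for pre-blocking with 10 µg/mL anti-Siglec-9.

Your antigen is a purified protein made in E. coli and carries no sialic acid, so the standard design is right and you can leave that antibody out.

Assemble the PE and APC tetramers separately, quench with free biotin, and spin out aggregates. Load your spare streptavidin with biotin alone to make the decoy. Treat cells with viability dye and Fc block, then stain with your memory markers, decoy and titrated tetramers on ice. Keep one aliquot without tetramers to help place gates.

Select live, single, dump-negative memory B cells, and count those positive for PE and APC but negative for the decoy. Confirm that excess unlabelled Rib competes the signal away, then compare frequencies between your groups.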